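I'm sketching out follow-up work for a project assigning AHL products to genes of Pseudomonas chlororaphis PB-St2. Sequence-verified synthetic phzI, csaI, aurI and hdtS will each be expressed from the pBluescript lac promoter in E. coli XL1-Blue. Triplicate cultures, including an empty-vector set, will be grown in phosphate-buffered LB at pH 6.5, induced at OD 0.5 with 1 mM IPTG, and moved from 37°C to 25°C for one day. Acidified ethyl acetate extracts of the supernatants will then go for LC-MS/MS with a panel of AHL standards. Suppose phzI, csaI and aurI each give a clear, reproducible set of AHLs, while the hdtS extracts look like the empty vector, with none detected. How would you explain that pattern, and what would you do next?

Expression in E. coli became the standard test through work on LuxI-type synthases. It relies on the enzyme folding without special partners and using substrates the host supplies, namely S-adenosylmethionine and acyl-ACPs. PhzI, CsaI and AurI fit that description, and their products show that your induction, buffering, extraction and detection work. HdtS is different: it belongs to the membrane-associated lysophosphatidic acid acyltransferase (PlsC) family, whose established job is phospholipid synthesis, and its assignment as an AHL synthase is much less secure.

Could E. coli be hiding a real activity? It would have to lack an essential partner or substrate, or produce almost no folded protein. Yet it supplies the same general acyl donors and has an inner membrane that commonly supports PlsC homologues, while expression at 25°C favours folding. With a day of accumulation and LC-MS/MS detection, even modest activity should show. Failed expression is worth one check, but a special host requirement is the less likely explanation.

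Product loss is also unlikely. At pH 6.5 lactone opening is slow, and although long-chain AHLs partly stay with cells, retention would need to be nearly complete to leave a blank supernatant. A precursor-ion scan for m/z 102 would cover most AHLs outside your panel.

The likeliest reading is that phzI, csaI and aurI encode AHL synthases, while hdtS encodes a housekeeping acyltransferase that makes no detectable AHL. Report it as negative under these conditions, with detection limits. Next, confirm functional HdtS expression by complementing a temperature-sensitive E. coli plsC mutant. Then compare the three product profiles with PB-St2 extracts and make single and triple deletions of phzI, csaI and aurI. I expect the triple mutant to lack AHLs, and I would pursue HdtS as a synthase only if some remain.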